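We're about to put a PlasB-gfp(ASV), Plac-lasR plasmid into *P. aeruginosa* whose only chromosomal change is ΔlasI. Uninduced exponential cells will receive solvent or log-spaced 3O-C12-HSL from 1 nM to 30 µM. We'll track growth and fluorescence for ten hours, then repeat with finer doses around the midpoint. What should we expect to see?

A receptor under a foreign promoter catches my eye, since such parts can underperform in a different host. Plac-lasR sometimes contributes no detectable activity in this species, probably through inadequate expression. But that silences the reporter only when the plasmid is the sole source of LasR. Your chromosome still supplies it.

Expect brightness to increase with dose and build over hours, with low doses turning on later. GFP(ASV) can have a six-hour half-life here, so a gradual plateau is normal. Labs report mixed behaviour, including whether 1 µM saturates, so read timing and sensitivity from your own curves. Run it as written, see where the response levels off, and place your finer doses around the midpoint you observe.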